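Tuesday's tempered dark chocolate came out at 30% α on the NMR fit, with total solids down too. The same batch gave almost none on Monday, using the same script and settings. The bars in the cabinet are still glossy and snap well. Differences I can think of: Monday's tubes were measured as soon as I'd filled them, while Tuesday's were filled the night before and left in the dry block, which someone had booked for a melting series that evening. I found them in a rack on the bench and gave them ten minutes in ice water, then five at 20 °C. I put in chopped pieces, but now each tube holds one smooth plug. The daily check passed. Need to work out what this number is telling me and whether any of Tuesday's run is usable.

Tuesday's samples almost certainly melted in the dry block and reset in your ice water. Chopped pieces only become a smooth plug by melting, which destroys the temper. A quick chill then gives α and other unstable forms, with lower solids at 20 °C, so the 30% is plausible for what was in the tubes. The glossy bars, Monday's result and the passed check all suggest that the batch and instrument are fine.

None of Tuesday's α or solids values can be used for the bars. Label them "melted and quenched, thermal history unknown". Waiting won't rescue the tubes, because even when they drift back to a stable form, they won't have the original tempered structure.

The repeat should take about an hour:

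- Chop a bar from the same batch with a cool knife, handling it as little as possible, and fill three tubes to Monday's height.
- Measure one straight away to match Monday. Hold the other two at 20 °C for 30 minutes before measuring, with no ice step.
- Use the same script and settings. Almost no α and Monday's solids level will settle it.
- If you want confirmation for the record, melt one of those tubes at 50 °C for 15 minutes, then repeat the ten minutes in ice and five at 20 °C. The α should return, though not necessarily at 30%.

If fresh pieces also read high, refit Monday's raw data to check the processing, then run a piece of bar on the DSC from 15 °C at 5 °C/min. Well-tempered chocolate gives one main peak at roughly 32 to 34 °C, while unstable forms melt in the 20s or below.

It's worth asking whoever booked the block what temperature it reached, and whether anyone else's samples were in it. For future overnight waits, keep the capped tubes in the cabinet with the bars, and check that the pieces still have sharp edges before measuring.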